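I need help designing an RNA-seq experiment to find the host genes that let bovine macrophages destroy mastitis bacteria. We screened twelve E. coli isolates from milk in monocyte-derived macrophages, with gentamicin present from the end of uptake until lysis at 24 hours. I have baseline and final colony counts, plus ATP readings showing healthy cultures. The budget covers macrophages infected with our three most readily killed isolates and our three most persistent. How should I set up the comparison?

Confirm the two groups before paying for libraries. An isolate that often exits macrophages is killed by the surrounding gentamicin and lands in your "readily killed" group. You could then mistake a signature of cell damage or bacterial expulsion for a killing program. Healthy ATP totals leave this possibility open, as the cells responsible may be a small minority.

Rescreen the candidates in four stages.

1. Set up baseline wells and separate wells for harvests at, say, 6, 12 and 24 hours. After high-dose gentamicin, wash, lyse and plate the baseline set for L0. Move the others to the low dose.
2. Give each set its final two hours without antibiotic, after at least two washes. Culture the last wash to reveal residual extracellular bacteria. Never extend this period overnight.
3. Take off the entire medium and plate it, pelleting first if counts are scarce. Then lyse and plate the same monolayer. Call the counts per well S and L, respectively.
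4. Work out retention, L/L0, the fraction released, S/(S+L), and viable recovery, (S+L)/L0. Recovery misses bacteria lost before the medium change, so it is not a corrected survival figure.

Validate the two hours beforehand for every isolate, because multiplication outside cells would masquerade as release. Follow macrophage-free supernatant in your culture medium by timed plating or microscopy, and cut the period short if division begins. A flat optical density trace can conceal early growth.

For the killing group, choose isolates with both low retention and low release across the harvests. Compare them with well-retained isolates that also release little, and treat frequent leavers separately. Infect cells from each donor cow with all selected isolates, include uninfected controls, and put donor in the model.

Release rates have been characterized for very few isolates and may differ in bovine cells. If yours prove uniformly low, keep your original six.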